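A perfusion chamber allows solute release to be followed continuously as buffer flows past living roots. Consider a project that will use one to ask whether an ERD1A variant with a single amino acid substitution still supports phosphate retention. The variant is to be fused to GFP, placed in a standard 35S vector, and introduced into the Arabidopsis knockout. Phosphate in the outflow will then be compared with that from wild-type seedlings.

A test of a variant is useful only if the normal protein would pass it, and here it would fail. Strongly overexpressed ERD1A restores growth, yet phosphate escapes at two to three times the wild-type rate. Since the knockout's rate is about twice that of wild type, a working protein and an inactive one can look alike.

Begin, therefore, by placing both the variant and the unaltered fusion under the native ERD1A promoter. Expressed this way, the unaltered fusion restores normal efflux. Obtain several independent lines of each in the knockout and confirm expression.

Next, perfuse these lines, wild type and the knockout under matching conditions. Once readings settle, subtract the inlet phosphate concentration from the outlet concentration, multiply by the flow rate, and divide by fresh weight. Use this rate to judge rescue, however well the plants grow.

Any work with 35S belongs in a second experiment, using a wild-type background, an empty-vector control and parallel nitrate measurements. Higher release of both solutes calls for a leakage check. Higher phosphate release alone points away from general leakage, but cannot show where transport occurs or whether function is enhanced or disturbed. Unchanged release despite confirmed expression suggests no such problem at that level, without proving the variant inactive.

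Location can be examined by imaging untransformed, native-promoter and overexpressing roots with a plasma membrane marker at the same laser settings. Look for GFP along the marker that untransformed roots lack. Overexpressed ERD1A appears faintly there, judging by eye, and probably exports phosphate directly, although secretion has not been excluded. A weakly fluorescent line can hide such protein, so efflux must still be measured.

Call the variant functional for retention if its native-promoter lines match wild type. Call it impaired if their release stays high while the comparably expressed unaltered fusion rescues.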